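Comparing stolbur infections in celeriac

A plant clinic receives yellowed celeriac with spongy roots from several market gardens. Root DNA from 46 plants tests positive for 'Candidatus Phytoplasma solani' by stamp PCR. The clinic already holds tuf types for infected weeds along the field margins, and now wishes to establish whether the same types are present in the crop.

The customary first choice is nested amplification with Tuf1f/Tuf1r and fTufAy/rTufAy, followed by HpaII digestion. However, a positive stamp test does not guarantee a tuf product. In beet taproots, losses can approach one half, and most are recoverable with other primers. These proportions may not transfer to celeriac, so both systems should first be tried on a few extracts.

Samples giving little or no product at about 940 bp are restarted from the original DNA with fusAF1/tufBR1. A semi-nested reaction with fusAF2/tufBR1 follows. This change takes priority over repetition or re-extraction.

Products of either route are digested in two tubes, one with HpaII at 37°C and one with TaiI at 65°C. Omitting TaiI merges tuf-d with tuf-b and can suggest a false match between crop and weed. Weed records based solely on HpaII need the same check. Fragments are compared on 8% polyacrylamide with tuf-a, tuf-b and tuf-d standards generated by identical primers, and representatives are verified by sequencing. Plants failing both routes are recorded as partial genotypes, alongside the number typed by each route.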